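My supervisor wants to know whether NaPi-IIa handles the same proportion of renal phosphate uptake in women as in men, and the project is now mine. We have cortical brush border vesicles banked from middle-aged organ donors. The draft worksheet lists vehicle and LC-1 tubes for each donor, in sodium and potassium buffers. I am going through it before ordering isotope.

This worksheet can only give me total SLC34 activity. Despite its billing as a NaPi-IIa inhibitor, LC-1 takes out NaPi-IIb and NaPi-IIc too, and they supply something like 20–40% of sodium-dependent uptake in human vesicles. That estimate comes from limited tissue, so I cannot just subtract a constant. Women and men could even have identical LC-1 responses with different transporter mixtures.

I am adding BAY-767 to the order to block NaPi-IIa selectively. Every donor gets all three treatments, in triplicate in both buffers, at 1% DMSO. I will pick doses from curves spanning 1 nM to 100 µM, noting any that never flatten, and stop uptake at ten seconds.

After subtracting the potassium values, I can read the results as steps. The drop from vehicle to BAY-767 is NaPi-IIa, the further drop from BAY-767 to LC-1 is NaPi-IIb/c, and what survives LC-1 is non-SLC34. Dividing each by vehicle uptake gives that donor's fractions. Once I have checked that no step is negative beyond error, I can compare the sexes at matched ages.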